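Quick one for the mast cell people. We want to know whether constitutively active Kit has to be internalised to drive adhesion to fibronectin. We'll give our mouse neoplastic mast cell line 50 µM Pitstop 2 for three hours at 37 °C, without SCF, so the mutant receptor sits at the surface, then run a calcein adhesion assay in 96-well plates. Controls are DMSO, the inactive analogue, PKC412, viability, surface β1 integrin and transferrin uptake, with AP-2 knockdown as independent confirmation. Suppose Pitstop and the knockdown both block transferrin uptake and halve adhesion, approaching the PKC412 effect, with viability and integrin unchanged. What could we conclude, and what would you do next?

Transferrin receptors internalise within minutes and recycle rapidly, so a clathrin block shows up almost immediately. Moving the Kit population is a different matter. Constitutively active Kit can lie mostly inside the cell, in the ER, Golgi or endolysosomes, and blocking uptake traps only what reaches the surface. With synthesis and turnover taking hours, three hours might relocate much of it or very little. Transferrin can't tell me which, especially if Kit has another way in.

Meanwhile, Kit is a tiny fraction of the cargo being stopped. Integrins cycle over tens of minutes, so the treatment spans several rounds of their traffic, and AP-2 knockdown spans days. Unchanged surface β1 excludes a gross loss of integrin, but adhesion depends on the active, properly positioned minority, which could halve with little change in the total.

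Viability rules out simple killing, and the knockdown makes Pitstop's off-target effects a less likely explanation. Yet both treatments stop the same broad pathway, so they would agree whether or not Kit was the relevant cargo. Approaching the PKC412 effect shows a similar magnitude, which needn't mean a shared mechanism.

I could therefore conclude that clathrin- and AP-2-dependent traffic supports adhesion in these cells, while a requirement for Kit internalisation remains open.

Next I'd make two measurements under both blocks. The first is surface biotinylation, comparing total and phosphorylated Kit in the surface and internal fractions. If active Kit hasn't shifted substantially outward, or has simply lost phosphorylation, these treatments haven't isolated location, and I'd stop using them for this question. The second is whether PMA, which activates integrins without needing Kit, still drives adhesion to the level of PMA-treated controls. If it doesn't, a general adhesion defect remains plausible, and I'd move to an internalisation-defective version of the mutant Kit. If phosphorylated Kit is held at the surface and PMA restores adhesion, I'd report good support for Kit needing to be internalised to drive it.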